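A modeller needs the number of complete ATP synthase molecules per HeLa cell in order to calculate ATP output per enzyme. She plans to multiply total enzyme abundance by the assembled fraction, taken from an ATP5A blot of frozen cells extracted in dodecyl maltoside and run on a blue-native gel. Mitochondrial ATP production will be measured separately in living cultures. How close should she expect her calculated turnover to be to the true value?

Let H be holoenzyme and F be free F1 in the extract. If the method splits an amount x, the assembled fraction reads (H − x)/(H + F). Turnover is inversely proportional to that fraction, so it comes out too high by a factor of H/(H − x).

She cannot assume that x is zero, since some such extracts show free F1 on blue-native gels, probably detached by Coomassie. She should run equal amounts of one extract by blue-native and high-resolution clear-native PAGE and blot both for ATP5A. If F1's share is smaller on clear-native, she should try that complete method first for the model's input.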